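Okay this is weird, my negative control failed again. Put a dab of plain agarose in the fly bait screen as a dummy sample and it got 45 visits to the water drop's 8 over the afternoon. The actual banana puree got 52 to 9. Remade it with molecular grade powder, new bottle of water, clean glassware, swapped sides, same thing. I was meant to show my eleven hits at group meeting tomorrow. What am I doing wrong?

Probably nothing at the bench, since your remake makes contamination unlikely. Flies can visit plain gel far more than water, sometimes about as often as real bait, so water sets the baseline too low. Exactly why is uncertain. Water dries up while agarose and puree stay moist, and a raised dab may also be easier to see or stand on.

Make plain agarose your control, pair each bait directly with it in matching dabs, and provide drinking water separately. Keep an agarose against water pairing to measure the response to the blank itself. Try banana against agarose today if you can, since 52 and 45 come from separate pairings.

If you have footage, check when the water disappears and rescore only the period before that. Otherwise, run agarose against water that you keep topped up. If the gap closes, it's drying, but it may well persist, pointing to shape, texture or odour.

Tomorrow, show the eleven as candidates awaiting a retest, alongside the agarose result. Some may be real, but this screen can't yet say which.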